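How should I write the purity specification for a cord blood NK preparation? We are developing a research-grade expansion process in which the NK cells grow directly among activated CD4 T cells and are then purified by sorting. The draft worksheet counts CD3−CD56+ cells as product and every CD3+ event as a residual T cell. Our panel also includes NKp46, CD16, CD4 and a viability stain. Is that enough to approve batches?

Growing directly among activated T cells is the detail that matters. NK cells can pick up CD3 there and appear CD4-dim, so your worksheet could call good product contamination.

Sort and score live singlets by CD56 plus NKp46 or CD16, accepting dim CD3 and CD4. Count events with T-cell-level brightness as T cells or conjugates. Reasonable starting targets are at least 95–98% NK cells and under about 0.5% T cells or conjugates. Evidence is thin for cord blood, so verify this with NK cells dye-labelled before a pilot culture.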